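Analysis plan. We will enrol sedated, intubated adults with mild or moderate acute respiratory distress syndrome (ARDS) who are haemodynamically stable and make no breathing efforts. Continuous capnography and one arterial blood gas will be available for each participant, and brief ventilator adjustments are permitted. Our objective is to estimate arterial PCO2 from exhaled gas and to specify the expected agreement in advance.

Because participants are passive, they can undergo a 10-second end-inspiratory hold followed by a 4-second expiration. Our estimate will be PCO2 at the end of that first exhalation, compared with blood drawn just beforehand. Ordinary breaths read roughly 10 mm Hg low in ARDS, but we will not carry that deficit forward as fixed dead-space dilution. The manoeuvre removes the average gap, probably through gas mixing and fuller emptying. We expect readings 1–2 mm Hg above arterial, with a standard deviation around 3. Evidence is limited, so we will check both bias and scatter.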